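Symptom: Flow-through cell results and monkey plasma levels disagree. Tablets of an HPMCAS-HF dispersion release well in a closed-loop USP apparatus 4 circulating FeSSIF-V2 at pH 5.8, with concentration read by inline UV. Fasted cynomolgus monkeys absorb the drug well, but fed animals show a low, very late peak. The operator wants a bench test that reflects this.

Most people first reduce the flow rate, but that leaves pH untested. Fed monkey intestines reportedly span pH 5–6, and at the lower end this polymer barely dissolves, letting trapped drug crystallize.

Circulate separate media at pH 5.0, 5.5, 5.8 and 6.0, loading at least twice crystalline solubility, and inspect the cell residue by polarized microscopy. Concentrations stalling near crystalline solubility at 5.0–5.5, with crystals present, point to the formulation. This explanation remains tentative, so check that a crystalline control is insensitive to pH and much less delayed in fed animals.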